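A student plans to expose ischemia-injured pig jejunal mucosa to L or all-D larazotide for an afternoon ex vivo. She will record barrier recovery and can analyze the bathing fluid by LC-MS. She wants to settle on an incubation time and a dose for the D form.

**1. Can she assume that the D form will stay intact?**

She cannot. It still loses its terminal glycines, probably through trimming by brush-border enzymes, and lasts only about twice as long as the L form. She should expect most to vanish within four hours. Agreement between labs is incomplete, so she must check her own preparation.

**2. What should she measure?**

She should compare equal concentrations of both forms on matched tissue and in tissue-free chambers at 0, 30, 60, 120 and 240 minutes. Alongside each parent, she needs the products cut from either end and from both. The leading L fragment lacks the C-terminal glycine, whereas the leading D fragment lacks one N-terminal glycine, so one shared fragment target would mislead her.

**3. How should the outcome guide her?**

Minimal loss lets her proceed. Loss without tissue means examining adsorption or chemical instability, while tissue-dependent loss without these fragments means examining uptake, passage and other cuts. If glycine-trimmed products build as the parent declines, she should match the incubation to her half-life and try a range of doses instead of merely increasing one.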